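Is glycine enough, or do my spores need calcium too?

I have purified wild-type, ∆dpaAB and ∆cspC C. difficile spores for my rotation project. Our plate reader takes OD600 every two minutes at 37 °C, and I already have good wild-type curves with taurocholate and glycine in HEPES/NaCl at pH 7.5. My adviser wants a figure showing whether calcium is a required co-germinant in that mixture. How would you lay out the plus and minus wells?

Your curves arise because germinating spores release their stores, degrade their cortex and take up water, so they scatter less light. A block anywhere along that route can flatten the trace. Calcium seems to matter twice: as a co-germinant, half-maximal around 2–5 mM when acting alone, and at low-micromolar levels, probably as a cofactor. Removing all of it would make the signal look necessary even if it is optional. Above all, then, leave the background calcium in your minus wells.

1. Use the ∆dpaAB spores, because wild-type spores release enough calcium to stimulate one another.

2. Put 0.2% taurocholate and 50 mM glycine in your everyday buffer, with no EGTA or Chelex treatment. Label this "no added calcium" and compare it with 5 mM CaCl2. Germination in the unsupplemented wells means the signal is dispensable.

3. Include ∆cspC for settling, and 1% taurocholate with 10 mM glycine as a stronger stimulus. Expect only a 10–15% fall in an hour in the unsupplemented test wells, since even complete germination costs these spores only about a third of their OD600. Verify small drops by pro-SleC cleavage or time-lapse phase contrast.

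4. In another row, try 0, 2, 4, 5, 6, 8, 10, 25 and 50 µM EGTA with the same germinants. Choose the lowest dose that largely stops germination, often around 5 µM.

5. At that dose, compare no addition, EGTA, equimolar CaCl2, and EGTA plus CaCl2. Inhibition with at least partial rescue supports a separate trace requirement, provided calcium alone does not stimulate. If it does, that dose cannot distinguish the roles.

Avoid "calcium-independent" in your legend. The cofactor role is an inference without an identified target, and EGTA also binds other metals. These doses come from one strain background, so let your own titration decide.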